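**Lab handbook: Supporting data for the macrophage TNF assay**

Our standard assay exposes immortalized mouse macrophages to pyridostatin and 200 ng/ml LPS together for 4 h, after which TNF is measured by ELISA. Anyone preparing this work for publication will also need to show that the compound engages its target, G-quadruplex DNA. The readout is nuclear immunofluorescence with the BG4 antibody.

Demonstrate stabilization by comparing pyridostatin alone with vehicle in unstimulated cells. In at least one immortalized mouse macrophage line, LPS given with or before the ligand abolishes the rise in BG4 signal, even though simultaneous treatment nearly eliminates secretion of many cytokines. Staining only under ELISA conditions can therefore make working compound look inactive.

1. **Check viability with LPS present.** Start at 25 µM pyridostatin. In the line described, higher doses are toxic with 200 ng/ml LPS, although up to 100 µM is tolerated alone for 4 h.

2. **Treat four sets of coverslips for 4 h.** Use matched vehicle, pyridostatin, LPS plus vehicle, and both agents, at the ELISA doses. The first pair tests ligand activity, and the second tests whether the rise survives stimulation.

3. **Stain and image all sets identically, in three independent experiments.** Summarize nuclear intensity within each experiment, since nuclei on one coverslip are not independent replicates.

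4. **Examine the unstimulated pair first.** Pyridostatin alone must raise the signal. If it does not, troubleshoot the compound, dose and staining, because the other samples cannot yet be interpreted.

5. **Examine the LPS pair next.** If it is flat, do not count on an antibody-free method to rescue it. Chemical pull-down of the Il1b promoter also gives baseline recovery with the combination.

6. **Change the order if you need raised signal in LPS-exposed cells.** Give 25 µM pyridostatin for 4 h and then 200 ng/ml LPS for 4 h, which preserves the rise in that line. Include vehicle pretreatment and measure cytokines and viability, as neither suppression nor tolerability is established for this longer exposure.

7. **Choose the comparison to report.** If the rise persists during co-treatment, report it directly. Otherwise, show the flat co-treatment, describe any TNF loss without attributing it to quadruplexes, and present ligand alone against vehicle as evidence of stabilization in unstimulated cells.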